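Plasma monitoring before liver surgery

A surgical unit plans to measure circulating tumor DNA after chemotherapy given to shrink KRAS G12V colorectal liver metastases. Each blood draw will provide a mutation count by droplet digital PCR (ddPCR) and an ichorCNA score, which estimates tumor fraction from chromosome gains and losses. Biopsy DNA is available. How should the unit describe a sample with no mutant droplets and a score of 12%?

In RAS/BRAF-mutant colorectal cancer with liver metastases, some ddPCR-negative plasma scores above 5%, probably because the mutation assay missed tumor DNA. The ddPCR detection limit is therefore a poor guide to how high a score can be.

Begin by finding how low your scores go, because ichorCNA levels off near 5% in some plasma datasets and falls much further in many others. Sequence a few healthy samples outside the normalization panel together with known low-burden patient samples. Healthy plasma alone may understate the floor. Plot scores against positive ddPCR allele fractions, inspecting those below 5% separately. Call values on any plateau unquantifiable. If scores keep falling, impose no 5% cutoff. Even zero does not mean tumor-free.

If 12% stands well above your floor, calculate the chance that ddPCR received no mutant molecules: exp(−300 × nanograms assayed × expected allele fraction). Repeat with more DNA if it is appreciable. Then seek the biopsy's copy number pattern or a second tumor mutation in the plasma. Report a match as supporting missed tumor DNA, and anything else as unresolved.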